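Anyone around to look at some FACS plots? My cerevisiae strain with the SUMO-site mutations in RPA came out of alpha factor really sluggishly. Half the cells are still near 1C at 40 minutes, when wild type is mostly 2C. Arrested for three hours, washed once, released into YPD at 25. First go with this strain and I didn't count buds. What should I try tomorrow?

Repeat with better washing, since leftover alpha factor is my first suspect, especially if this strain is bar1.

- Arrest both strains at OD600 around 0.2 for two to two and a half hours, confirming over 90% unbudded cells.
- Wash three times and release into 25°C YPD containing 50 to 100 µg/ml Pronase.
- Take FACS samples and count buds every ten minutes for 90 minutes, including an asynchronous control.

Late budding points to a release problem. Normal budding with lagging DNA suggests a real replication defect, which you should confirm in an independent clone. If some cells never bud, check viability, and streak on glycerol to exclude petites. If budding stays slow, measure replication relative to bud emergence.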